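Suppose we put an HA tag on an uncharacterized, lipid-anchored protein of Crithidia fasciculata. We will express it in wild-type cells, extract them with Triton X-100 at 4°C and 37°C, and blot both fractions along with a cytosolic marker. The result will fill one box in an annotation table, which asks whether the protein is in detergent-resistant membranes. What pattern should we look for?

The usual two extractions sample only the ends of a solubility curve, leaving its middle unseen. Curves with the same ends can fall at different temperatures, so a comparison of strains or treatments needs an intermediate extraction, starting at 20°C. Here, however, there is one strain and a yes-or-no question. Detergent-resistant membranes survive cold Triton and dissolve when warm, so a protein in them moves from pellet to supernatant wherever the transition lies. Run 4°C and 37°C as planned, and enter "yes" if the tag makes that move while the cytosolic marker stays soluble.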